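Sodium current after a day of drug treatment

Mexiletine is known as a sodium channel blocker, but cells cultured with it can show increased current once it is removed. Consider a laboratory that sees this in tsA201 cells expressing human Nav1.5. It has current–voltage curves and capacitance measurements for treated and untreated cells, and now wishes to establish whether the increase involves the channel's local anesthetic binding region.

One drug can rely on different residues for different effects. Acute block depends chiefly on F1760, but the slow increase survives F1760A and disappears with Y1767A. An experiment confined to F1760A would thus make the region seem irrelevant. A possible explanation is that channels in transit adopt a conformation in which mexiletine binds Y1767 and is too small to reach F1760 as well.

1. Construct Y1767A first, adding F1760A if resources permit.
2. Share each transfection, including wild type, between vehicle and 100 µM mexiletine for 24 hours.
3. Wash out the drug and record in roughly 15 mM sodium, holding near −140 mV and checking that availability is complete.
4. Calculate the drug-to-vehicle ratio of peak current density for each construct. Test the construct-by-treatment interaction, nesting cells within transfections.

Expect ratios above one for wild type and F1760A, and close to one for Y1767A. This pattern supports binding without proving it, since a substitution can also change folding or gating. Any claim about trafficking needs separate evidence, such as membrane staining or sensitivity to brefeldin A.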